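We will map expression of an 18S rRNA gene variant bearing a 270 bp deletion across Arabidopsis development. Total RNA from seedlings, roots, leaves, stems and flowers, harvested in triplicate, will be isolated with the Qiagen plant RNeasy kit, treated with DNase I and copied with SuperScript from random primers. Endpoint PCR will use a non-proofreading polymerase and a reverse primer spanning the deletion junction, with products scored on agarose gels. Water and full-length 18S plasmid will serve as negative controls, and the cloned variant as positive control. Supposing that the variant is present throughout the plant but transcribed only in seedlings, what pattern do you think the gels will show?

The most likely pattern is a band of the predicted size in all three seedling samples, with no convincing band in roots, leaves, stems or flowers. The cloned variant should give the same band, while water and full-length 18S plasmid should be blank.

Random primers copy rRNA without needing a poly(A) tail, so the seedling transcript will be represented in the cDNA. Every tissue will also yield abundant normal 18S cDNA, but the reverse primer can pair fully only where the deletion has brought its two flanks together. A non-proofreading polymerase cannot trim a mismatched 3′ end, which preserves that discrimination, and the full-length plasmid checks it.

Genomic DNA deserves thought because every tissue carries the variant, and its gene and cDNA would give identical products. To change the pattern, enough intact template would have to survive both the RNeasy column and DNase I. As a rough estimate, 1% DNA in a microgram of RNA is about 70,000 haploid Arabidopsis genomes. If digestion removes 99.9% and a twentieth of the cDNA enters the PCR, only a few genome equivalents remain. Even with tens of variant copies per genome, that should give little or nothing at 25 to 30 cycles, whereas a transcribed rRNA gene should supply orders of magnitude more template. Poor digestion or pushing towards 40 cycles could produce weak bands in silent tissues, but neither is implied by the plan.

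Keep the cycle number moderate and run each RNA without reverse transcriptase, since the water and plasmid controls cannot identify the source of a faint band. An ordinary 18S amplification will confirm that the blank samples contain usable cDNA. A seedling band that depends on reverse transcriptase, with the other tissues blank, would support seedling-specific expression within the sensitivity of the assay.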